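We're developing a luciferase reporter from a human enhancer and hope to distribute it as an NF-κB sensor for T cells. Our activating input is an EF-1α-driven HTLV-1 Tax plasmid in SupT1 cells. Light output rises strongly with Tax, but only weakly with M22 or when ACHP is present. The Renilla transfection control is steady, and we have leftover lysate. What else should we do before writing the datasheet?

Establish that the dim wells received as much Tax protein as the bright ones. Renilla cannot tell you that, and neither can Tax mRNA. T cells can degrade Tax faster when NF-κB is inactive, even with EF-1α driving expression. Your enhancer could thus respond to another Tax pathway and still go dim with ACHP, M22 and dominant-negative IκBα alike.

This behavior hasn't been consistent across labs, so blot your leftover lysates, keeping signals within the linear range. If Tax is level, this explanation is ruled out.

If it isn't, calibrate the reporter against Tax. Give drug-free cells progressively less wild-type plasmid, with reporter and total DNA fixed. Plot fold activation against the measured Tax band. Avoid reporting light per unit of Tax, since enhancers can have thresholds and plateaus.

Score each dim sample as (its fold activation − 1)/(calibrated fold activation at equal Tax − 1), using only points where the calibration is clearly above baseline. Scores far under one support NF-κB involvement. Scores around one mean that a weaker input could explain the dimming, so hold off on the sensor label.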